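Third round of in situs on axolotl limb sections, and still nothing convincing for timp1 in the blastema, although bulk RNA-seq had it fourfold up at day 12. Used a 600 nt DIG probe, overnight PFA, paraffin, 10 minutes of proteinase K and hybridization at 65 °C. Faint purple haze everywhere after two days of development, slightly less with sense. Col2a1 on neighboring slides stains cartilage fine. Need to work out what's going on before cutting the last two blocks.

Most likely I'm short of sensitivity. Col2a1 is very abundant, and fourfold up could still mean little timp1. Before cutting the blocks:

1. I'll check the TPM and confirm that my blocks match day 12. Single digits would send me straight to HCR or RNAscope.
2. I'll sequence the template to confirm identity and orientation, and check the probe on a gel.
3. On spare slides, I'll compare 5, 10 and 20 minutes of proteinase K at 10 µg/ml, hybridizing at 60 °C, since blastema overdigests more easily than cartilage. An early wound section, if available, is my best positive control.

If only the early wound stains, the probe works and day 12 expression is low. If nothing stains, I'll switch to RNAscope on one block, with fresh sections, and save the other.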